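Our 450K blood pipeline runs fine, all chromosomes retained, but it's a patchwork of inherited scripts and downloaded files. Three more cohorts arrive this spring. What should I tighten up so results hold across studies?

Start with the downloaded probe exclusion lists and annotation, because a wrong or incomplete file changes results without throwing an error.

1. Record each file's source, version, genome build and checksum. Replace anything untraceable with the Zhou lab's maintained masks, matched to array and ancestry. Count exclusions per chromosome separately for the cross-reactive and SNP lists. The Chen 2013 SNP list has no X or Y entries, although its cross-reactive companion covers both, so replace it if you inherited it. A recent SNP list should flag roughly 150 to 180 X probes at allele frequencies above 1%. Few or none on Y is normal.
2. Run one workflow from IDATs, kept in Git and frozen with renv or a container. Reasonable defaults are noob plus BMIQ, detection p below 0.01, at least three beads, and removal of samples or probes with over 5% failures.
3. Check identity using predicted sex and the 65 SNP probes.
4. Analyse X separately by sex, and Y in males only. Calculate Y detection rates in males too, or good probes will fail.
5. Agree on covariates now, usually age, sex, smoking, cell proportions, ancestry and batch. Balance phenotypes across any chips still to be run.
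6. Fit each cohort separately, check inflation with bacon, then use inverse-variance meta-analysis and inspect heterogeneity.

Ask which arrays the new cohorts use, since EPIC lacks some 450K probes and EPIC v2 needs its probe names and replicates reconciled. Before spring, run your current cohort through both pipelines, explain any changed hits, and keep 20 samples as a test set for future edits.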